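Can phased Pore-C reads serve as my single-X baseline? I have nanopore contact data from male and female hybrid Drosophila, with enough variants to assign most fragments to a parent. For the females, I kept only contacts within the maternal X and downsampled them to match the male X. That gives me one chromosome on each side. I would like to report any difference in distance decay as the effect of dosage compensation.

That baseline is unreliable on any sequencer. Your maternal X was paired when you fixed it, and filtering reads cannot undo its shape. An unpaired fibre apparently flexes more and makes relatively more mid- and long-range contacts, which can mimic compensation. Simulate tethered homologs, then rerun with the copies apart and untethered, keeping chromatin states fixed. Compare that change in log-log slope with your male–female difference, using unphased, coverage-matched contacts. The evidence comes from a single model, so examine inactive chromatin too. Flattening there is consistent with lost pairing.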